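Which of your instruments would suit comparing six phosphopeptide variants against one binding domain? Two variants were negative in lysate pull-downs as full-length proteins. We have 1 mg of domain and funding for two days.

I'd use surface plasmon resonance (SPR), with the domain on the chip and the peptides in solution. It needs no peptide labels, typically uses under 50 µg of domain, and should fit six variants into two days.

1. Before booking, get accurately quantified peptides of at least 95% purity, including phosphorylated and unphosphorylated wild type. Put the domain in Tris-free buffer for amine coupling.
2. On the first morning, couple it at 10 to 50 µg/ml in acetate about one pH unit below its pI, leaving a reference channel blank. Aim for a theoretical maximum peptide response of 30 to 100 RU. If coupling kills binding, capture it through a tag or biotin.
3. Test wild type in HEPES-buffered saline with 0.05% Tween 20, at 25 °C and 30 µl/min. Start with 60-second injections in a threefold series from 100 µM to about 15 nM, then run the variants overnight, with blanks and periodic wild-type injections to track surface decay.
4. Use day two for repeats with adjusted ranges. Phosphopeptides often dissociate quickly, so expect to fit steady-state affinities, and report a lower limit for Kd where binding is too weak to fit.

Check the pH of your peptide stocks, because residual TFA can produce misleading responses at the top concentrations.

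Competition fluorescence polarisation is cheaper and just as good for ranking if you already have a fluorescent wild-type peptide. Use about 10 nM tracer with the domain near its Kd. Isothermal titration calorimetry is better for confirming stoichiometry on one or two peptides, but at roughly 0.1 to 0.2 mg per run in a small cell, the full set would exhaust your stock.

Do include the two pull-down negatives, over the full concentration range. They may bind well as phosphopeptides if the full-length proteins were poorly phosphorylated, or bind just weakly enough to be lost in the washes. Residues beside the phosphosite can serve both the kinase and the domain, so moderate defects in both can look like no binding in a lysate. If their affinities match wild type or are only moderately weaker, check their phosphorylation in cells next, for example on a Phos-tag gel.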